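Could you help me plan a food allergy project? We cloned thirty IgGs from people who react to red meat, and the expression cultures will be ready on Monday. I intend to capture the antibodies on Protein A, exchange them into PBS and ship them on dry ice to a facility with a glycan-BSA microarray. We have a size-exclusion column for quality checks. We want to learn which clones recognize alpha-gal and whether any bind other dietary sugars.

The most important change is to protect the antibodies before they freeze. IgG frozen in PBS alone can gain binding to particular spots, which you could mistake for new dietary targets. Your column may show nothing wrong.

1. Neutralize the Protein A fractions immediately, because even minutes in strong acid can cause similar artifacts. Follow with preparative size exclusion if possible. Take an IgG against a known protein through the whole process as a control.

2. Measure concentrations before adding anything. Keep some of each antibody unfrozen, send it chilled and have it profiled early.

3. Add one volume of 1 M trehalose to four of antibody, or one volume of 10% BSA to nine. This gives 0.2 M trehalose or 1% BSA. Multiply the measured concentration by 0.8 or 0.9, respectively.

4. Choose trehalose if absorbance readings, chromatography or labeling will follow. BSA is convenient if the facility's binding buffer contains it. Whether trehalose competes with glucose-binding antibodies is untested, so use BSA or compare both for such clones.

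5. Quickly freeze 20 µL aliquots, store them at −80 °C and have each thawed once in water.

6. Assess quality on the slides. Watch dinitrophenylated BSA and Kdo trisaccharide spots for freezing damage, and highly charged glycosaminoglycans for acid damage. Acid can also produce linker-dependent binding to a galactose disaccharide, which matters for your question. Ask the facility to find its own vulnerable spots by comparing fresh and deliberately stressed control IgG.

7. Favor hits supported by related glycans. Doubt those that track charge, need one linker or appear in the control. Set aside clones binding only vulnerable spots, although some may be real binders. Retest valuable ones after preparative size exclusion or fresh expression, and confirm hits independently.

Evidence for this protection is limited and does not cover months of storage, so compare thawed samples with your early unfrozen profiles.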